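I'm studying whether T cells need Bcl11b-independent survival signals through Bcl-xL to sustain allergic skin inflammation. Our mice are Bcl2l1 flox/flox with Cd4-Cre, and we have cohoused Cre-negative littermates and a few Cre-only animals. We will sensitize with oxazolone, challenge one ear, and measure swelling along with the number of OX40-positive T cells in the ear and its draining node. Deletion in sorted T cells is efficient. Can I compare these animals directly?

Yes, you can. The design would need changing if deletion were driven by the OX40-Cre knock-in, which also recombines in healthy epidermis and hair follicles. Skin results from that line call for marrow chimeras or T cell transfer into Cre-negative hosts. Your driver is Cd4-Cre, and OX40 is only a marker you stain for, so that concern does not apply.

Go ahead with age- and sex-matched littermates, include the Cre-only group, and measure ears blind to genotype. When interpreting the result, remember that Cd4-Cre deletes in both CD4 and CD8 T cells.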